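Dear student,

A hasty reader of a migration assay takes fewer cells beneath a porous membrane to mean that fewer crossed it. Yet in long assays some cross, let go and fall into the well, which gets thrown away. A drug that loosens attachment can therefore seem to block movement. What remains for counting has been selected, and the treatment can influence the selection.

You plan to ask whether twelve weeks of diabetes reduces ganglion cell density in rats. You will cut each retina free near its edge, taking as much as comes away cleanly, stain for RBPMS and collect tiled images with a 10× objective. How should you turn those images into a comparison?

Notice that your specimen is whatever comes away. When the part left behind differs from the rest, an average shifts with the amount left. Your mount is the membrane, and the rim remaining in the eye is the discarded well. The direction depends on a fact of anatomy: the rim holds about 500 cells/mm², against 1,500–3,000 further in. Incomplete mounts thus give low totals but high densities, and if diabetic tissue tears more, you could miss real damage.

A well can be kept and counted, but torn rim is hard to reconstruct. Instead, measure the same territory in every animal. Mark superior as you dissect, close the relief cuts in software, and align all mounts on the optic disc. Keep only the region they all contain, and divide each retina's count there by that region's area.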